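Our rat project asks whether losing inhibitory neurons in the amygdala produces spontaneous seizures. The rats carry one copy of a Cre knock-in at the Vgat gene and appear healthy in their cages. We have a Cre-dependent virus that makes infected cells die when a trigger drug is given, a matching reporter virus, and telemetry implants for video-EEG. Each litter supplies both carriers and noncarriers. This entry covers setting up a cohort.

The usual design treats carriers and noncarriers alike and records afterward, which confounds cell loss with genotype. Vgat-FlpO heterozygous mice can seize after injection and implantation without ablation. That evidence comes from one colony, so measure the background in our rats.

1. Randomize carrier littermates to ablation or control, with identical surgery. This matters most, because it holds genotype constant. Report noncarriers separately.
2. Include carriers given ablation virus plus saline, and carriers given reporter virus plus drug, because either component might affect seizures alone.
3. Allow two weeks of recovery, then record at least one continuous week before dosing, because handling misses seizures. Extend this if events are rare.
4. Record through dosing and four more weeks, analyzing each separately, because early clusters can subside to control rates.
5. Subtract the controls' mean change in daily seizures from the ablated rats' mean change. This removes drift that both groups share.
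6. If rats seized at baseline, claim at most that ablation worsened epilepsy, since it cannot have started it.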